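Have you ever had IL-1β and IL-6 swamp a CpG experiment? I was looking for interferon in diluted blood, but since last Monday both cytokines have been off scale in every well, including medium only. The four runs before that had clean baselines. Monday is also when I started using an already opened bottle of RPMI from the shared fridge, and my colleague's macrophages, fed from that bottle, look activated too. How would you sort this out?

The shared RPMI is the likely culprit, most probably through endotoxin or microbial growth. Medium-only wells rule out the CpG as the main cause, and your colleague's macrophages point away from your donors or cytokine assay. Set the bottle aside and warn its other users. Clear medium can still contain plenty of endotoxin, and filtering won't remove it.

To confirm, split one fresh blood sample into these conditions, in duplicate at your usual dilution, and measure IL-6 after 4 to 6 hours or overnight:

- Use unopened RPMI alone for your baseline.
- Use the suspect RPMI alone to reproduce the problem.
- Test new RPMI with each of your usual supplements separately.
- Add 1 to 10 ng/mL LPS to new RPMI as a positive control.

If only the suspect medium and LPS respond, you have your answer and can discard the bottle. An LAL or recombinant factor C test can confirm endotoxin if you need that on record, although a negative result wouldn't exclude other microbial products.

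If a supplement responds, replace it, with shared serum being the next suspect. If even plain new RPMI gives a high baseline, change the blood collection tubes or heparin, then the plates and tips, and try another donor. Running a saved clean supernatant alongside will check the readout itself.

I would repeat everything since Monday, including the interferon measurements, because strong monocyte activation can suppress pDC IFN-α through IL-10, TNF and prostaglandin E2. The four earlier runs should stand. Your colleague should start fresh macrophages, since endotoxin exposure can leave them tolerant after a medium change.

For the repeat, keep your own single-use medium aliquots, start within about two hours of the draw, and harvest at 18 to 24 hours. A class A CpG such as ODN 2216 at 1 to 3 µM makes a good interferon control, as class B induces much less. Include R848 too, because in short stimulations of citrate (ACD) blood, CpG-C can give mainly inflammation with little interferon even in clean medium. This may not hold in your setup, so if only R848 gives interferon, check your CpG on the same donor's PBMCs. Check IL-6 in the medium-only wells before spending the interferon kit.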